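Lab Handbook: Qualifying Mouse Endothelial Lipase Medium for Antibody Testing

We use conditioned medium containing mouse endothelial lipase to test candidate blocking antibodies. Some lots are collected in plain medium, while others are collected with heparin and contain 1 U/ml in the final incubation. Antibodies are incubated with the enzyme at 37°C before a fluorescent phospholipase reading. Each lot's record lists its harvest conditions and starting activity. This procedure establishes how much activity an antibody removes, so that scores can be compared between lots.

Score every antibody against a control from the same lot, with the same heparin concentration and the same time at 37°C. Heparin at 1 U/ml can shorten the half-life of the soluble human enzyme by around 40%. The evidence is thin and may not carry over to mouse enzyme, so check it as follows.

1. Calculate the final heparin concentration, including harvest carryover, and equalize it among samples being compared. Lots with equal starting activity may otherwise diverge once warmed.
2. Divide a heparin-free lot into four conditions: control IgG, test antibody, and each of these with 1 U/ml heparin. The IgG plus heparin tube is essential, because it shows the loss that would wrongly be credited to the antibody.
3. Assemble the tubes on ice, transfer them to 37°C, and sample at 0, 5, 10, 20, 30 and 60 minutes. Cold limits premature loss, and early samples capture a rapid decline.
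4. Read at room temperature and record blank-subtracted linear slopes. This limits further decay during measurement.
5. Fit ln(activity) against time, leaving out readings close to background. Take k as the negative slope and calculate half-life as ln(2)/k. For curved plots, interpolate the time to 50% activity. Comparing the two IgG conditions shows whether heparin destabilizes this preparation.
6. Report inhibition as 1 − (antibody activity / IgG activity), using the same time and heparin level. Do not borrow a heparin-free control, even after normalizing to time zero. If mouse enzyme behaves like human enzyme, an inert antibody could then appear to block about 40% at half an hour.
7. Add heparin to a spare heparin-free control immediately before reading. A sudden fall points to assay interference, while a loss that builds during warming points to faster inactivation.
8. If ANGPTL3 is the positive control, run it without added heparin. Heparin can block its action even while making the enzyme less stable.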